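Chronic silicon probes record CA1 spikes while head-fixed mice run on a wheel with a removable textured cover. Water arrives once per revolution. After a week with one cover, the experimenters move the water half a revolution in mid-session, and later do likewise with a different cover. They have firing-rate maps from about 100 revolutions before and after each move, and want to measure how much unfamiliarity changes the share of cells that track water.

On a circumference L, a peak displacement Δ has circular size d = min(|Δ|, L − |Δ|). Texture-bound fields give d near zero, and water-bound fields give d near L/2. Let w be where fixed-reward shifts fall to chance, and let G be the fraction of reliable cells with d ≥ L/2 − w.

Before the mouse ever meets cover two, G₁ = B, its baseline. On meeting it, G₂ = B + N + H, where N represents novelty and H represents doing the same task in a second environment, treated as additive for simplicity. The usual subtraction yields N + H and cannot isolate either.

Matching the revolutions run on both covers should remove N, so a third test gives G₃ = B + H. Hence N = G₂ − G₃ and H = G₃ − G₁. Counterbalance the covers, and subtract changes seen in controls retested on cover one.

H can be large enough to keep most cells goal-referenced, although that rests on scant tactile-belt evidence. Virtual tracks may show small gains and continued spatial coding. Because this disagreement between labs is unexplained, estimate H on your wheel.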